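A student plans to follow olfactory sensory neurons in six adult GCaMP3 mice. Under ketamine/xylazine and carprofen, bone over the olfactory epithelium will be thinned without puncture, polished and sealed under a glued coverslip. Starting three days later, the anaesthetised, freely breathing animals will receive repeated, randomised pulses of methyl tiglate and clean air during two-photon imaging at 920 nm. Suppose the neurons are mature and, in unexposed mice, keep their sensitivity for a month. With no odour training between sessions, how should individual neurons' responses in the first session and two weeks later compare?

I first wonder whether the window will last. Thinned bone can regrow or cloud over weeks, and inflammation could disturb the epithelium. But the bone is unbroken, and polishing and sealing it limit regrowth and scattering. If I lost roughly 30% of the fluorescence, baseline and response would dim together, leaving background-corrected ΔF/F noisier but similar. Cell bodies roughly 5–10 µm across should remain resolvable with about 1 µm lateral resolution, and vessels provide landmarks. Losing their identities would take severe clouding or injury, which I think unlikely and which should show in the baseline images.

Next I ask whether the test odour could itself change the neurons. Assuming roughly 30 pulses of two seconds each, a session delivers about a minute of methyl tiglate, against some 20,000 minutes between sessions. Ordinary adaptation recovers over seconds to minutes, while lasting changes in sensitivity generally need hours to days of exposure. Closely spaced pulses could shrink responses within a session, but I would not expect that to persist for two weeks.

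Could I run out of neurons? With a rough half-life of one to three months, about 10–30% might disappear in a fortnight. That reduces the number of matched cells without changing the responses of the survivors, whose baseline stability is given.

I therefore expect individual neurons to respond about the same at two weeks as in the first session. Strong responders should stay strong, weak ones weak and most nonresponders silent, with similar time courses, little response to clean air and no systematic gain or loss of sensitivity. I would compare ΔF/F in confidently matched cells at the same odour concentration and similar breathing rates, expecting some scatter and a few missing neurons.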